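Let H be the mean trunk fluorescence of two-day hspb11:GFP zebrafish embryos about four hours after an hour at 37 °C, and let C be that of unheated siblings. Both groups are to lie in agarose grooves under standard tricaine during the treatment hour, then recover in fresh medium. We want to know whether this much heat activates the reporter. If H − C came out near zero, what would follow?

Each reading is baseline fluorescence plus any induced signal. Write C = B and H = B + fR, where B is baseline, R is the unanesthetized response, and f is the fraction that survives anesthesia. Then H − C = fR.

With routine tricaine during heating, f is effectively zero, probably because induction needs muscle activity. The difference therefore vanishes even when R is large, and drugging the controls equally cannot restore it. To measure R, make f equal one: heat without anesthetic, and immobilize both groups only for imaging four to five hours later.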